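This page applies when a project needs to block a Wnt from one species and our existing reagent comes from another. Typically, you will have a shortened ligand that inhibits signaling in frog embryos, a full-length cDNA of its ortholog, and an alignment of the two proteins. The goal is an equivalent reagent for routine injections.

1. Clone several endpoints, including the aligned position and one about 12 residues earlier, without added tails. Alignment cannot guarantee potency: the earlier cut strengthens human WNT11 yet weakens frog Wnt11b. Evidence beyond that pair is lacking, so test yours.
2. Inject siblings with equal mRNA doses, including full-length ligand and the existing inhibitor as benchmarks.
3. Blot a shared epitope and normalize to loading, because scarce protein tends to inhibit poorly.
4. Choose an abundant construct with an inhibition-specific phenotype. For Wnt11, count absent pitx2c after dorsal injection, since bilateral expression suggests overactivation.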